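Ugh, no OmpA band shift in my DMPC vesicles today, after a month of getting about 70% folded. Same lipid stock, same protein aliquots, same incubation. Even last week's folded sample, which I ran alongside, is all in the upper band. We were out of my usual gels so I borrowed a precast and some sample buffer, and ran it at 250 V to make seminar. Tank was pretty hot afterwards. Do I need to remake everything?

No, don't remake anything yet. Last week's folded sample lost its shift too, which points to the gel run. Folded OmpA survives SDS only while it stays cool, so a hot tank can unfold it during electrophoresis. The borrowed buffer or precast could also contribute, since the shift depends on SDS concentration and gel system.

1. Rerun today's and last week's samples, using material that hasn't been in the borrowed buffer. Use your usual gel and sample buffer if you can, and don't heat them.
2. Run at about 100 to 150 V with chilled running buffer, in the cold room or with the tank in ice.
3. Include a portion boiled for five to ten minutes as the unfolded marker. Full-length OmpA usually runs near 30 kDa folded and 35 kDa unfolded, though positions vary between gel systems.
4. Load last week's sample in both sample buffers, side by side. If both shift, it was the heat. If only yours does, it was the borrowed buffer.

If neither shifts on a cold precast, go back to your usual gels before blaming the samples. Only if last week's shifts and today's doesn't is there a folding problem, and then I'd check the incubation temperature and make fresh vesicles, as DMPC folding is sensitive to its transition near 24 °C.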